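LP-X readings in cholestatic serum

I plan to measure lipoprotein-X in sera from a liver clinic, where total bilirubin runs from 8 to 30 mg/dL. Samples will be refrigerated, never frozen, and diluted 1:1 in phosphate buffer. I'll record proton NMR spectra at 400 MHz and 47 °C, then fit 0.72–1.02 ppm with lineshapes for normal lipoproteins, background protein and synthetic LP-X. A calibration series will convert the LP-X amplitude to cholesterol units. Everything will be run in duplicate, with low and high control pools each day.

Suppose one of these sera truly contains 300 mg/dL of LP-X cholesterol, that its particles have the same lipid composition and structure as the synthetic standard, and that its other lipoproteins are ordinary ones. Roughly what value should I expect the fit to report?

Let's put the serum beside the calibrator and ask what differs. The fit measures lipid methyl signal, while we report cholesterol, so the conversion depends on the signal produced per unit of cholesterol. In a bilayer particle such as LP-X, that depends strongly on composition and chain mobility. A mismatch could give a large error that would not cancel, but here composition and structure are stipulated to match. With calibrators measured at the same 47 °C and put through the same dilution, the response carries over. Refrigeration also avoids freezing damage to the particles.

Next we have the pigments, which the synthetic standard lacks. Bilirubin at 30 mg/dL is about 0.5 mM. LP-X cholesterol at 300 mg/dL is about 7.8 mM, accompanied by a roughly comparable amount of phospholipid with two terminal methyl groups per molecule. Bilirubin is therefore much less abundant, and its methyl groups resonate around 2 ppm, well outside our window. It is also diamagnetic and largely bound to albumin, and its colour is irrelevant to NMR. Haemoglobin from burst cells would contribute broad protein methyl signal, but mild haemolysis adds roughly 0.1 g/dL to several g/dL of serum protein, and the background term should absorb most of it. Nothing here suggests gross haemolysis.

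Finally, we should ask whether the fit could trade signal between LP-X and the overlapping lipoproteins. That would matter most near the detection limit, or if the serum contained abnormal particles missing from our lineshapes. Here the LP-X signal is substantial and the other lipoproteins are ordinary, so every major contributor has a matching component and misallocation should be small.

We should expect the fit to report about 300 mg/dL of LP-X cholesterol, expressed for the original serum, with ordinary analytical error of roughly 5–10%. No correction for jaundice is needed.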